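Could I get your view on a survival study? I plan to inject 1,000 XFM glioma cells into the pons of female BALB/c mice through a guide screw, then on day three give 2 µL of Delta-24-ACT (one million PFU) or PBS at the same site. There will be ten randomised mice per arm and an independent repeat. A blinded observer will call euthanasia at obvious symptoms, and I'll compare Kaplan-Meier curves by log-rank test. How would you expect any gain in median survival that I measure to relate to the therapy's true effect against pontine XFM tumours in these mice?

My first expectation is that the gain you measure will be a fair, if noisy, estimate of the true effect. Both arms get the same cells, screw and injection volume, so injury and variable engraftment should fall on them alike, and randomisation and blinding keep your expectations out of the result.

What could separate the measurement from the truth? You are timing symptoms, and in the pons a little swelling can cause them. If viral inflammation got treated mice euthanised while their tumours were controlled, you would understate the antitumour effect. But it would have to be severe enough to reach your endpoint in several animals, which seems unlikely with a modest dose of a human adenovirus that replicates poorly in mouse cells. Toxicity that severe would also properly count against the treatment's survival benefit. Otherwise, euthanasia just brings the endpoint forward by a similar short interval in both arms, leaving the difference largely intact.

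With ten mice per arm, each median rests on the fifth and sixth events, so the gain could easily differ by several days in your repeat. Report both experiments with intervals, and if more than half the treated mice survive, give the surviving fraction and state that the median was not reached.

So the straightforward reading holds. A gain that repeats should reflect the real benefit of day-three treatment in this model, with no reason to expect substantial bias in either direction.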